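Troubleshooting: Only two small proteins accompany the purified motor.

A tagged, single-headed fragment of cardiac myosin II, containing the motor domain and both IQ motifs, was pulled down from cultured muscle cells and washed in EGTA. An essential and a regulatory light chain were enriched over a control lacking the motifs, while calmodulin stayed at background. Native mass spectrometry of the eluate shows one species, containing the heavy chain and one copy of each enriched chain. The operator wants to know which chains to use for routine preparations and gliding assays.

A hasty diagnosis of lost calmodulin would assign this motor a subunit for which it has no room. Use the essential and regulatory chains that the pulldown identified.

Calmodulin loss is a concern when a myosin has IQ sites that remain unaccounted for. Washing favors slowly dissociating chains, so calmodulin can disappear in EGTA even when the working motor needs it. Such a case calls for a parallel calcium pulldown and separate and combined add-back titrations, since an excess of the surviving chain can slow the motor.

Here, the native mass accounts for every site. There are two motifs and two bound chains, with no lighter species to suggest a vacancy. This pair is also the established complement of a muscle myosin II head. Proceed in the usual way:

1. Express the fragment in the same cells, which supply both light chains.
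2. Purify it with the same washes, without supplementing the buffers with calmodulin.
3. Run each batch on a gel beside the characterized preparation to confirm that the heavy chain is intact and both light chains are retained.
4. Attach the motor to a flow cell through its tag, block the surface, and introduce fluorescent actin.
5. Add ordinary motility buffer containing ATP and EGTA, and record several fields at a controlled temperature.
6. Report the speed and the fraction of moving filaments for independent preparations, giving the composition as one essential and one regulatory chain per head.

If filaments stall, start with routine causes such as inactive heads, old ATP, or low motor density. Inactive heads can be removed by pelleting them with actin in the presence of ATP and keeping the supernatant.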